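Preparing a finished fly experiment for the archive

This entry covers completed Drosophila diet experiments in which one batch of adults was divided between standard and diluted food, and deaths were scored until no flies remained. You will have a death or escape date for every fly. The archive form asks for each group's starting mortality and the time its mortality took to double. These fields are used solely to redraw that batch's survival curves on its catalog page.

These records arise from scoring deaths at each food transfer, and the two requested numbers compress that history into a smooth curve. Such numbers become risky when used to declare that a diet slows aging, because slope and baseline can trade off differently in another batch. Here they only redraw the batch that produced them, so an ordinary fit is sufficient.

1. Count days from diet assignment, so both groups share a time origin.
2. Censor escaped flies on the day they were lost, because their death dates are unknown.
3. Fit the Gompertz hazard, h(t) = a·exp(bt), to each group, so each curve has its own parameters. In R's flexsurv package, use `flexsurvreg(Surv(t, event) ~ 1, data = group, dist = "gompertz")`.
4. Enter the rate, a, as starting mortality and ln(2)/b as doubling time, where b is the shape. Keep the pair together, since drawing the curve takes both.
5. Overlay the Kaplan–Meier curve to confirm that the drawing is faithful.

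Then submit the form. No additional batch is needed.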